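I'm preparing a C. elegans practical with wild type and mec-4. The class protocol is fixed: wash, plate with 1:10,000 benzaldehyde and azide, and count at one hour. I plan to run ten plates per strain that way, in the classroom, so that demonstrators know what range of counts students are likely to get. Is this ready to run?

You have an impaired strain and a healthy one facing the same cutoff, an arrangement in which slowness readily passes for inability. It may well happen on your plates. Washed mec-4 worms huddle for about 15 minutes while the odorant evaporates and diffuses, so their score probably undersells their sense of smell. Someone measuring that sense should let both strains separate before supplying the odor.

For the delay to mislead, however, you would have to be reading the counts as olfactory ability. You want to predict what students will see under a fixed protocol. Their worms will clump too, so whatever that does to the counts belongs in your reference range.

Run it unchanged, with the class's washes, immediate odorant and one-hour count, and give the demonstrators the median and range for each strain.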